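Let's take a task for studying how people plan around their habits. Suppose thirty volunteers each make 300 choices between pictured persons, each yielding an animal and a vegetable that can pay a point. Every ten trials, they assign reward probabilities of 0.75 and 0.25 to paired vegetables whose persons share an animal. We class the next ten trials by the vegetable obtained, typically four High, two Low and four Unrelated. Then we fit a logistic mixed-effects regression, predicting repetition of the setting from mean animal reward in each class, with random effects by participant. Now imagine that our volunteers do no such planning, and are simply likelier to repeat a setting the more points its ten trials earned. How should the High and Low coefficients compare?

We might expect equal coefficients, since our volunteers value every point alike and care nothing about which class it came from. A larger High coefficient would then look like evidence of planning.

However, our predictors are means over different numbers of trials. Suppose each point adds b to the log odds of repeating a setting. Raising mean animal reward from zero to one adds four points across four High trials, but only two across two Low trials. We therefore expect coefficients of roughly 4b for High and 2b for Low, with Unrelated also near 4b. Varying trial counts and the omitted vegetable points will blur these values, but random effects by participant will not remove the imbalance. To test for planning, we should use summed rewards in each class, account for trial counts and vegetable points, and check that simulated nonplanners give no difference.

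With the regression as written, we should find a High coefficient roughly twice the Low one, even though nobody is planning around a habit.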